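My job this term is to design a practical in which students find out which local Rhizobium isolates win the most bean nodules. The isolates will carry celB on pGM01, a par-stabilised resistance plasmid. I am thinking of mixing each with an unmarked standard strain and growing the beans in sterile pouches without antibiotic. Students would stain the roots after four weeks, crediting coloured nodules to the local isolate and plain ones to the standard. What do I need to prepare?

The scoring rule needs attention first. Some wild isolates lose pGM01 once selection ends, so a plain nodule could belong to the local isolate, and students would credit it to the wrong strain. Whatever makes an isolate prone to this, the preparation is the same.

Before term, I will passage each isolate alone for about 20 generations without antibiotic, spread it on nonselective agar, and transfer about 100 colonies to antibiotic plates. I will also inoculate beans with each isolate singly and look for unstained or partly stained nodules. If those appear, or root counts fall, I will patch colonies recovered from the roots without selection.

Most isolates should pass, and those with essentially complete retention can be scored as planned. For the rest, celB staining gives only a minimum occupancy. I can still include them by using a standard with a stable chromosomal gusA marker and assigning GUS-negative nodules to the local isolate, provided no other rhizobia get in.

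I will order the gusA standard, include uninoculated pouches, and have the whole class score that way.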